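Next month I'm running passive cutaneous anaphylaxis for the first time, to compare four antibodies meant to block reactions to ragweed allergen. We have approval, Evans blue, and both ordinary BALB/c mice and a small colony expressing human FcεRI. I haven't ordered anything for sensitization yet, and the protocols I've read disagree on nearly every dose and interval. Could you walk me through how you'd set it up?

I'd use the human FcεRI mice sensitized with ragweed-allergic patient serum, because blocking human IgE is what matters and it doesn't bind mouse FcεRI usefully. Order several sera with high IgE to your target, presumably Amb a 1, ideally above 50 kU/L. BALB/c mice with mouse antiserum are good for practice or as a fallback, but may rank the blockers differently.

These are reasonable starting conditions, within your approval.

- Under anesthesia, inject 10 to 20 µL of serum intradermally into one ear and nonallergic serum into the other. Don't heat-inactivate it, as that destroys IgE activity.

- Give blocker or isotype the same day, at 5 mg/kg subcutaneously.

- After 24 hours, inject allergen intravenously in 100 to 200 µL of 0.5% Evans blue. Warming the tail helps considerably.

- Euthanize at 30 minutes, weigh the ears, extract overnight in formamide at about 60°C, and read at 620 nm against a standard curve.

Pilot without blockers first, trying neat and 1:4 serum with 1 and 10 µg of allergen. Choose a clear but submaximal response, since overchallenging hides protection. Then use five or six mice per group, randomized and read blind. If all four antibodies protect, lower the dose to separate them.

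Practice the ear injections beforehand until you reliably raise a bleb, because missed injections are a major source of scatter.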